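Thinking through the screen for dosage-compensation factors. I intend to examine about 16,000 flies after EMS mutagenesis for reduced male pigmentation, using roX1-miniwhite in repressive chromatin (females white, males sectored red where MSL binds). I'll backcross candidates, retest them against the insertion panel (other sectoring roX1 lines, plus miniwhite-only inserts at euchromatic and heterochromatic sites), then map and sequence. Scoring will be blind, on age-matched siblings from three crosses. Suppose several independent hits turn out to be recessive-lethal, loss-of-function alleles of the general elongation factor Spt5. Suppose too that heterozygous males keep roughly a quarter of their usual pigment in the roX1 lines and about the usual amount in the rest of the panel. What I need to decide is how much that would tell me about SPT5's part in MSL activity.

My first worry is that SPT5 helps transcribe most genes, so halving it might lower miniwhite output regardless of MSL. To explain the result, that general effect would have to remove about 75% of the pigment. Even a strictly proportional response would remove only 50%, and one working copy usually does much better than that. A reporter near a silencing threshold could amplify a small change, though, so I need the panel to judge it.

Could the controls be hiding a loss? A dark euchromatic insert might be near pigment saturation, but miniwhite generally gives intermediate, dose-sensitive colours. The heterochromatic inserts are also partly silenced and should amplify a general transcription defect or stronger repression. They stay about normal while several roX1 lines fall fourfold, so a general effect on white is an unlikely explanation.

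I also wonder about unrelated EMS lesions, since each chromosome will carry many. Several independent alleles of the same gene, with the phenotype surviving backcrossing, make that coincidence remote.

I would take this as good genetic evidence that MSL-dependent activation of the roX1 reporter is especially sensitive to SPT5 dose, making SPT5 a strong candidate partner in dosage compensation. I would not read it as a 75% loss of compensation, because sectoring is nonlinear and the males survive. Nor does it show direct contact, or distinguish action downstream of MSL from effects on its supply or recruitment. For that I would examine roX RNA, MSL binding and endogenous X-linked transcription, and test for male-specific enhancement of weakened msl or roX genotypes.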